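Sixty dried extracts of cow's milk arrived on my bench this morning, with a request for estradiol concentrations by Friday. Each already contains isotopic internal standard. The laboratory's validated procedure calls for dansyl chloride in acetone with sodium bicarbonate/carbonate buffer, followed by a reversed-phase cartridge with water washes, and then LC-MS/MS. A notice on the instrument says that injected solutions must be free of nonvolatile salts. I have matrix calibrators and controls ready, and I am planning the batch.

The notice makes me consider whether the buffer can stay. It would have to go if the reaction mixture were injected without cleanup. In that case I would choose quinuclidine in acetonitrile, because the more familiar 4-dimethylaminopyridine tends to give less product from estradiol and sulfonyl chlorides, even though it works with the aryl fluoride MPDNP-F.

Here, though, the cartridge comes after the reaction. Dansyl estradiol stays on the sorbent while the sodium salts leave in the water washes, so the injected solution already meets the rule. Quinuclidine would only be expected to equal the yield I have now, and changing bases would mean revalidating. I will keep the carbonate and run the procedure as written.

1. I will arrange the samples with calibrators, controls and a reaction blank, so that everything receives the same treatment.
2. I will add the prescribed volumes of buffer and fresh dansyl chloride solution. The alkaline buffer promotes reaction at the phenol and neutralizes the HCl produced.
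3. I will cap and mix the vials, heat them for the validated time at the validated temperature, and let them cool.
4. I will dilute the mixtures as directed and load them onto conditioned cartridges, keeping the organic content low enough to retain the derivative.
5. I will complete every water wash, since this is what protects the source, and then elute, evaporate and reconstitute.
6. I will inject the blank and lowest calibrator first to check background and sensitivity, and follow with the batch.
7. I will calculate concentrations from the calibration of analyte-to-standard area ratios, confirm that controls and absolute internal standard areas meet their usual limits, and flag anything below the established quantification limit in milk.

Everything I need is in stock, so I can start this afternoon.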